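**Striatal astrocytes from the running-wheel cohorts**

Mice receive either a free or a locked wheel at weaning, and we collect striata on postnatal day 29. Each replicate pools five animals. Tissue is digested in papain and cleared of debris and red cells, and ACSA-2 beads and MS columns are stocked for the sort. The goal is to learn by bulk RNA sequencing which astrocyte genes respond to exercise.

Going straight to ACSA-2 selection is customary, but can deliver only about 60% astrocytes, with oligodendroglia making up most of the remainder.

1. After Fc blocking, incubate with anti-O4 beads for 15 minutes at 2–8°C to tag those contaminants.
2. Wash, run a column and save everything unbound, because astrocytes pass through.
3. Add ACSA-2 beads only now, since earlier labelling would trap astrocytes too, and select twice.
4. Stain for ACSA-2 and O4 alongside an undepleted sample, because the expected 85% purity is only a provisional figure.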